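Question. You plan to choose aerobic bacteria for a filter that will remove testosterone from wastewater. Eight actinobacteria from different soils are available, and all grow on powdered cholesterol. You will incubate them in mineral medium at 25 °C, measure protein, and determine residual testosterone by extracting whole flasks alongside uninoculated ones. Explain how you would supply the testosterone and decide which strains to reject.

Model answer. The obvious worry is that steroid sticking to cells or glass will pass for degradation, but whole-flask extraction and uninoculated controls cover that.

The harder issue is that unrelated candidates are to be judged under conditions chosen once for all of them. When working ranges differ, a common setting can conceal a real ability. Sensors built from short DNA strands illustrate this: a strand can bind its target yet give no signal at one temperature, probably because temperature changes its unbound shape. A screen at that temperature rejects a working strand.

Here the setting is the form in which testosterone reaches the cells. A strain offered an unsuitable form may fail to grow, so the shortlist would be too short.

It is a known, though unexplained, property of these bacteria that the carrier needed belongs to the particular strain–steroid pair. Growth on cholesterol powder is no assurance, and neither is testosterone's greater solubility, since a strain can use cholesterol unaided yet need cyclodextrin for testosterone. Nor can one carrier stand in for another.

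I would therefore offer every strain 0.5–1 mM testosterone alone, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, after checking carrier tolerance on a familiar substrate. Each condition would have its own steroid-free and uninoculated controls. I would keep any strain that reproducibly removes testosterone, note the delivery it needs, and reject none before testing all three.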